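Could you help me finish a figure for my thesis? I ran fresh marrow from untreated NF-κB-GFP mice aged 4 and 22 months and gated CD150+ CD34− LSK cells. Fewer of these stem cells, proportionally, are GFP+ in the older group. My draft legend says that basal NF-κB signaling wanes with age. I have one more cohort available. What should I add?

Hold that legend, because signaling could be rising. Faint chronic activity may escape the reporter, and strongly activated old cells may differentiate out of your gate, although neither explanation is proven.

Spend the cohort first on endogenous readouts in fresh cells: phospho-p65 (Ser536) in pooled LSK cells, and Il6 mRNA, surface IL-6R and TLR4 in stem cells. Keep "wanes" only if these decrease.

Then test GFP induction with LPS plus Pam3CSK4, and replate sorted GFP+ and GFP− stem cells. Raised endogenous readouts, preserved induction and a larger GFP+ replating deficit with age would support loss of activated cells.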